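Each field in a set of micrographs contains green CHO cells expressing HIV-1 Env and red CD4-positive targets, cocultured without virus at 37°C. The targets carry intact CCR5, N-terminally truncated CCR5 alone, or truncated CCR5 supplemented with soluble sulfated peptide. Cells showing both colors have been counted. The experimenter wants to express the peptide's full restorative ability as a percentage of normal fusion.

Only targets contacting effectors can fuse, so define F = fused / (fused + unfused targets in contact). Subtracting background and normalizing gives percent rescue = 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact).

That expression reflects full capacity only if assembly has finished. Suppose peptide binds rapidly and then permits receptor engagement at a slow rate k. Ignoring losses, the engaged fraction is roughly 1 − exp(−kt), where t counts only time with peptide.

Three choices follow. First, Env probably inactivates too soon at 37°C, so assembly should occur during a cooler, fusion-arrested hold. Second, late addition makes t small, so 200 μM peptide belongs in the mixture from the outset. Third, k is low at 18°C, so use the warmest temperature that still arrests fusion, about 27°C. Hold for two hours, keeping intact CCR5 at its own limit near 18°C, then warm to 37°C for two hours without washing and recount.

This model rests on limited evidence. Test it with late-peptide and unheld wells at matched receptor density, and extend t until rescue levels off.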